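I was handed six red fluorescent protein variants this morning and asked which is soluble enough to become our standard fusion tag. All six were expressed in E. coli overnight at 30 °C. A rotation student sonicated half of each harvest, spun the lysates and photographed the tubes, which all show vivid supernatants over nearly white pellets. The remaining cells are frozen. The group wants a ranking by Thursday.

A quick verdict of "all soluble" could promote an aggregator. Aggregated protein can still shine, and sonication can scatter it into the supernatant. I'll rock the remaining cells, alongside an mEGFP control, in the mild detergent B-PER (4 mL per gram, 15 minutes, no sonication), then spin above 20,000 × g for 10 minutes. With pellets resuspended to supernatant volume, I'll rank by background-subtracted fluorescence, supernatant/(supernatant + pellet). This advice comes from bench experience and other labs' results are mixed, so I'll check it by lysing a few split cultures both ways.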